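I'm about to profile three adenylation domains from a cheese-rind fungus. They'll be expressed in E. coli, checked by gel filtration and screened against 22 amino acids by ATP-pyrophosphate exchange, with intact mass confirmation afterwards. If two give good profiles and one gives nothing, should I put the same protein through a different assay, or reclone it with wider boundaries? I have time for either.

Best answer: Look at what "nothing" would mean when your signal depends on a step beyond the one you care about. Anything that performs the first step but not the next gets scored as inactive, and positive controls don't protect you. Kidney chips show this: a control drug raises an injury marker, while another compound kills cells without raising it, possibly because less marker is shed.

Your further step is the back reaction that carries label into ATP. The two good domains would show only that the assay works for them. A functional domain can be silent with its true substrate, probably because adenylation is effectively irreversible, and new boundaries might just give you another silent protein.

So change the assay first. Rescreen all 22 by hydroxylamine trapping, for which the forward reaction suffices. Use 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine at pH 8, for 16 hours at 30 °C. Add acidic ferric chloride, spin, and read at 540 nm against no-enzyme and no-amino-acid controls. Consider recloning if that is blank too. For the mass check, keep amino acid and ATP near two equivalents per protein. Some domains add several residues when given excess, so the single-residue peak goes missing.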